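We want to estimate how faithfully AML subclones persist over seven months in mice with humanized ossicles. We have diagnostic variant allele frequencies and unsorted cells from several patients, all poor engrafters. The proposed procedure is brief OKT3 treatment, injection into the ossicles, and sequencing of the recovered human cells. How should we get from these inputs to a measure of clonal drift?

Deliver the cells intravenously, and sequence sorted blasts. The reasoning follows from what grows in the mouse.

The inoculum contains blasts and T cells. For a heterozygous, leukemia-specific mutation in diploid cells, the expected allele frequency is f × c / 2, where f is the leukemic fraction of human cells and c is the fraction of blasts carrying it. T-cell expansion lowers f, mimicking clone loss.

Sorting restores f to nearly one, but only if leukemia has had time to grow. Locally injected T cells can escape OKT3 and cause graft-versus-host disease before then. Intravenous delivery controls them better and seeds ossicles about equally well without irradiation.

Therefore, incubate with 1 µg OKT3 per million cells for 15–30 minutes. Inject 0.4–1.0 million unwashed cells intravenously into mice with 4–8-week-old ossicles. Harvest near week 30, welfare permitting, and compare purity-adjusted input frequencies with blasts from replicate mice.

The route effect has sparse support and is inconsistent between laboratories, so test it in a weak sample with monthly CD3 staining.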